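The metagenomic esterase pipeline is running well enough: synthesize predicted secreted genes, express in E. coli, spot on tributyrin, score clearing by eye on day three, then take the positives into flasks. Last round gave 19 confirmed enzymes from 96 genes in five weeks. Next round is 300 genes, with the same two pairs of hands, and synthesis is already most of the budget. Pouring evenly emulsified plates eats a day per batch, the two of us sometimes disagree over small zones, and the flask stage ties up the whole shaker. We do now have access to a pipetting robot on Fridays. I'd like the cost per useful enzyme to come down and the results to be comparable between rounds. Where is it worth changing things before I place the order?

I'd put the effort into choosing genes and replacing both the plates and most of the flasks with a deep-well assay. Since synthesis dominates, the cost per enzyme mostly depends on improving that 20% hit rate.

Before ordering:

- Remove truncated genes and those missing catalytic residues, and cluster at about 90% identity to avoid buying near duplicates. Favour families that worked last time, keeping perhaps a fifth of the order for unfamiliar ones.
- Check soluble and insoluble fractions from a dozen old negatives. Poor expression argues for replacing native signal peptides with PelB or removing them, while soluble but inactive protein suggests trying other substrates. Any rescued enzyme is already paid for.
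- Compare prices for fragments and cloned genes, including your cloning time, and order in two batches so the first informs the second.

For the screen:

- Grow duplicate 1 mL autoinduction cultures in 96-deep-well blocks, for about four hours at 37 °C and then 24 hours at 20 °C. Freeze pellets and supernatants for Friday.
- Have the robot assay lysates and supernatants with 0.5 to 1 mM p-nitrophenyl butyrate at pH 7.5, following 405 nm for ten minutes in a plate reader. Dilute the substrate just before use, because it hydrolyses spontaneously.
- Include substrate blanks, empty vector and the same weak, medium and strong enzymes on every plate. Report background-corrected rates per culture OD relative to those references.
- Confirm hits from fresh small cultures, saving flasks for enzymes you want to characterise.

Run the old 96 through this first to set a threshold and see whether you recover your 19. Nitrophenyl esters are permissive substrates, so check new hits on tributyrin if triglyceride hydrolysis matters.

If you have no plate reader, or the pilot misses good enzymes, keep the agar. Blend one large batch with gum arabic, spot by robot, and measure halo minus colony diameter from photographs taken at a fixed time.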